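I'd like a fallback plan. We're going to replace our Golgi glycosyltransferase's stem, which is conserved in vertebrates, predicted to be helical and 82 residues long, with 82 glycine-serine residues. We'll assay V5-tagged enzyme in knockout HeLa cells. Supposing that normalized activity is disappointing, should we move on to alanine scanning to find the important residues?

That would treat one sweeping change as though it had one consequence. Hidden side effects make the thing you removed seem more essential than it is. Zymomonas bacteria lacking ATP synthase's catalytic part, for instance, also make ATP poorly by other routes, for unknown reasons, which can exaggerate the synthase's contribution.

Your hidden change is reach, which more than doubles when a helix becomes an extended chain. You could end up scanning for essential residues that don't exist.

Vary length first, since matching the count hasn't held it constant. Long and short linkers can both fail where a half-length one succeeds, although no general optimum is known. Add 4- and 45-residue versions to your first order, and judge by the best of the three. If it equals wild type, skip the scan.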